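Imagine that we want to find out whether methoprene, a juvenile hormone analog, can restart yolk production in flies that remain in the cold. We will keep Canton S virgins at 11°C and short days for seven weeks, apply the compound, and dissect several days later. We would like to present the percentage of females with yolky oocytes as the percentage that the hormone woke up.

To claim a restart, you need ovaries that were stopped. At seven weeks, about half of these females will have yolk with no help from us. Deep arrest in Canton S comes and goes: roughly half are yolky at one to two weeks, fewer than one in ten at three, and about seventy percent by twelve. A solvent control could still reveal an added effect at week seven, but you wouldn't be starting from an arrested population.

So first trace the untreated curve. Dissect at weeks one, two, three, six, nine and twelve, using at least four randomized vials of about ten females each time, and score blind for oocytes at stage eight or beyond. Do it afresh for any other background, since w1118, for instance, has no trough.

Weeks four and five are still uncharted, so don't assume the baseline stays low after dosing. Treat at your dip, or at three weeks if you get only one try. Dissect some females on dosing day, and judge the hormone against solvent-treated siblings dissected alongside the treated flies.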